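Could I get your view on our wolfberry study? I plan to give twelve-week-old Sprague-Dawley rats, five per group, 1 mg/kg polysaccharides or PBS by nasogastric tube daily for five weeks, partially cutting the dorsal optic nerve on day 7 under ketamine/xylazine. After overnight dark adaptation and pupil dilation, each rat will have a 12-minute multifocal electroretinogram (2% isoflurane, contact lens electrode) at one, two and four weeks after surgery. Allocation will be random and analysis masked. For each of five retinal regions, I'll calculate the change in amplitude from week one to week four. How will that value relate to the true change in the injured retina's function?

Each retina serves as its own reference, so the subtraction is informative provided that recording conditions are comparable at the two sessions. Dark adaptation, dilation, isoflurane concentration and recording length all match. Isoflurane can depress amplitudes, but a similar proportional depression on both occasions scales the difference without creating a trend. Carry-over is unlikely from brief exposures at least a week apart, and the surgical ketamine/xylazine will have cleared by the first recording.

Age does not cancel within a rat, since the animals are about 14 weeks old at the first session and 17 at the last. However, drift over three weeks of young adulthood is probably modest, roughly several percent to a tenth of the amplitude. That could obscure a subtle change but would hardly imitate a substantial one, and it is shared by the treated and PBS groups. Electrode contact and eye alignment may shift individual regional readings more, but should mostly add scatter rather than a consistent direction.

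The reference itself also differs in being only seven days from surgery. Residual conjunctival swelling could affect lens seating, then resolve and resemble recovery. It would need to persist enough to disturb contact or alignment, which is unlikely in a normally healed eye and can be checked while centring the stimulus on the optic disc.

The calculated value should therefore be a reasonable, somewhat noisy estimate of the true change in regional electrical response between weeks one and four, with no large systematic distortion expected. It covers only that interval, so loss or protection during the first week will not appear in it. The main waves also reflect mostly photoreceptor and bipolar cell activity, so it is not a direct measure of ganglion cell survival. The difference in change between treated and PBS rats is the soundest measure of the treatment's effect over that period.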